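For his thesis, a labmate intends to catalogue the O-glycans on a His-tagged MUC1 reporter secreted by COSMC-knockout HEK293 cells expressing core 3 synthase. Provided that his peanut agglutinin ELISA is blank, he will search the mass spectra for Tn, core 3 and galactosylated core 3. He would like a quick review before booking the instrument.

His search needs core 1 too, or it can never report any. In this system, MS picks up minor glycopeptides assigned as core 1 that the ELISA appears to overlook. Not every lab gets the same result, so he should test his own preparation. Should he need material without core 1, deleting its synthase, C1GALT1, and confirming the product by MS is workable. For the catalogue, he should allow Hex1HexNAc1 (365.1322 Da) beside Tn (203.0794 Da) on serine and threonine, and list core 1 wherever electron-transfer fragments pin that disaccharide to one residue.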